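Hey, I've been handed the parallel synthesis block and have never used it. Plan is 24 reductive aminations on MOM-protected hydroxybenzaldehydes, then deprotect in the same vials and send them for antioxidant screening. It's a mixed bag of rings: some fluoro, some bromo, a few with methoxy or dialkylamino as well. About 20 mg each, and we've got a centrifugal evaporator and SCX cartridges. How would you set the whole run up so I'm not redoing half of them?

Pilot three compounds through both steps first: your most electron-rich bromo one, a methoxy one and a dialkylamino one. Deprotection is the likeliest failure, because MOM releases formaldehyde, which can cyclise onto or crosslink electron-rich rings. Check the block's seals and stirring with solvent beforehand.

At about 0.1 mmol, dispense stocks of aldehyde and amine (1.1 equivalents) into 1 mL of dichloroethane with one equivalent of acetic acid. After an hour, add two equivalents of sodium triacetoxyborohydride and stir overnight, vented. If primary amines dialkylate, preform the imine in methanol and use sodium borohydride. Check every vial by LC-MS, allowing longer for dialkylamino aldehydes.

I'd clean up before deprotecting. Quench with methanol, load onto 1 g SCX cartridges, wash with methanol, elute promptly with 2 M methanolic ammonia and evaporate. SCX retains excess amine too, and can start removing MOM.

Deprotect with about 1 M HCl in methanol at room temperature, watching for products 12 mass units too heavy or dimers. If they appear, dilute and add a scavenger such as 1,3-dimethoxybenzene. Remove it and the formaldehyde by SCX before concentrating, then reacidify promptly, since the free bases oxidise.

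Many aryl bromides tolerate HCl, but bromine ortho to dialkylamino and para to the new hydroxyl can be lost (78 units lighter) or replaced by chlorine (44 lighter). For those, pilot HBr instead: slowly add 4 equivalents of acetyl bromide in dry methanol at −60 °C, warm to room temperature overnight and evaporate to the hydrobromide. Omit the scavenger, which could trap released bromine.

Store the salts cold under nitrogen, and purify any below your screen's purity limit by preparative HPLC. Include a reagent-only vial throughout, because residual reductant or scavenger can give false antioxidant hits.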